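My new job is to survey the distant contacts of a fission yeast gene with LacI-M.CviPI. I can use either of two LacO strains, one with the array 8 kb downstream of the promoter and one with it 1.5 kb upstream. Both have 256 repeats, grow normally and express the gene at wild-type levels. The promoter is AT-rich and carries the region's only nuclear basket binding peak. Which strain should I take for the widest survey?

The obvious fear is that an array disrupts the gene, but expression is normal in both strains.

What separates them is how much flexible material lies between the probe and the place where the locus is docked. A probe with more play probably passes through more of its surroundings, and if its marks are stable, those visits add up.

The basket peak suggests that this promoter docks at a pore. The 1.5 kb strain is tempting because it seems to represent the gene more faithfully, but it may hold the enzyme too still, leaving me to underestimate the gene's connections. In budding yeast, being within about 3 kb of a pore site lowers distant counts several-fold to over tenfold compared with 6–9 kb. I can't assume those numbers for fission yeast.

I'll take the 8 kb strain for the survey, and include the other in the first run to test my suspicion. Each gets about two hours of weak induction and the same no-array comparison. I'll judge them by contacts beyond 30 kb or on other chromosomes, since local methylation could look equally good in both. If spacing matters here, the 8 kb strain should give the longer list. Until I know, I won't treat a low count from the close strain as evidence of few partners.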